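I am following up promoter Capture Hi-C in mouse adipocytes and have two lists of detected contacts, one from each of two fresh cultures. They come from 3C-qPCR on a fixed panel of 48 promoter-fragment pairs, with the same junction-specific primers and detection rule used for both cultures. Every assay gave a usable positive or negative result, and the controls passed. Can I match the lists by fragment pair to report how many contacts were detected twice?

Yes, match them exactly. That approach causes trouble when a caller locates peaks separately in sparse Capture Hi-C libraries, where one loop can land on different fragments. Depending on the caller, under a tenth to about half agree exactly, and more is not necessarily better. Nearest-call distances then guide a tolerance, often 20 kb, which blurs individual enhancers. Labs report mixed results, so check its value if you compare such libraries.

Your primers fixed each position beforehand, leaving no peak location to shift.

1. Make one row for each of the 48 pairs, with both cultures' results.
2. Count pairs detected in both cultures (a), only the first (b), only the second (c) and neither (d).
3. Report all four counts, with a/(a + b + c) as the shared fraction of detected contacts.
4. Review amplification curves for discordant pairs, which may lie near your detection limit.

Do not let a positive neighbor rescue a negative assay, since it measures another junction. Describe the shared pairs as reproducibly detected, because detection alone does not establish looping above background.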